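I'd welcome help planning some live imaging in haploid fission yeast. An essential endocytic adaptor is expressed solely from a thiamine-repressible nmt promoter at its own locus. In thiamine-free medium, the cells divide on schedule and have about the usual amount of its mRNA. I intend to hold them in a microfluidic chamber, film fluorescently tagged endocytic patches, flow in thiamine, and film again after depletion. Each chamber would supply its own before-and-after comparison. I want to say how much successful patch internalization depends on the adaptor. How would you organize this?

The most useful change is to film wild-type cells alongside yours. A before-and-after comparison shows only what thiamine adds to any defect already there. If patches are failing in the first movie, you will underestimate the adaptor's role, however convincing the drop looks.

Normal division and mRNA do not settle this. Candida albicans with a single Tet-off copy of ARF2 has both, yet is oversized and poor at making hyphae without any repressor. Whether that extends to haploids, nmt promoters or other genes is not established, so test your own case.

1. Use the wild-type parent carrying the same patch marker, so that the tag cannot explain a difference.
2. Make an add-back by integrating the adaptor gene, with its own promoter and terminator, into the conditional strain. This tests whether a defect comes from insufficient adaptor function.
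3. Look for a thiamine dose that lowers the transcript while largely preserving growth, and measure both in your strain.
4. Film all three strains with and without thiamine on the same schedule. Score the fraction of patches that internalize, using independent cultures as replicates.
5. Test untreated cells under stress too, such as a raised temperature suited to your yeast. Stress can uncover growth defects that routine conditions hide, but a clean plate cannot substitute for the movies.
6. Analyze the thiamine-free movies before the others.

If the conditional strain closely matches the parent there, your before-and-after comparison is fair for internalization. If it differs and the add-back does not correct it, check the strain and constructs before attributing anything to the adaptor. If the add-back does correct it, include that starting deficit in the adaptor's role, and report both the untreated and the depleted values relative to wild type.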